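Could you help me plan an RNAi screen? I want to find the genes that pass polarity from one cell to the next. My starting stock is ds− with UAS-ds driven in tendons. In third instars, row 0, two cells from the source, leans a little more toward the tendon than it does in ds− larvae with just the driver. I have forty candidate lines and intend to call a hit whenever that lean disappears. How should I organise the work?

First establish that the lean reflects relay, or you could screen forty lines against a side effect. Row 0 can move even without Fat, the partner Ds needs to signal.

Alongside your two stocks, raise ft− larvae carrying the driver, both with and without your UAS-ds. Score all four blind. Measure each mutant's shift from its own baseline, then deduct the ft− shift from the ds− shift.

Start screening only if a shift toward the tendon remains, its confidence interval across larvae excludes zero, and row 1 responds too. Current evidence, though thin, supports only immediate neighbours responding.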